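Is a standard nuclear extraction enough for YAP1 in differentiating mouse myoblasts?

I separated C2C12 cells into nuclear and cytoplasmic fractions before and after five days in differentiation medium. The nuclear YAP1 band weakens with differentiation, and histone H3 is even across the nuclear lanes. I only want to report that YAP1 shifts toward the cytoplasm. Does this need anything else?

Your preparation suits that claim. Add YAP1 immunofluorescence on matched cultures at both times, and keep your protocol if the trends agree.

The images matter because YAP1 can escape during native lysis while histones stay put, so even H3 cannot vouch for it. A clear nuclear band doesn't exclude partial leakage either. Some labs see major loss and others don't, and nobody knows why, so test your own cells.

Change methods if brightly stained nuclei give a mostly soluble signal, or if you later want to measure chromatin association through harsh washes. Rinse the living cells and add 1 mM DSP, a reducible protein crosslinker, in PBS for 30 minutes at room temperature. Quench with about 30 mM Tris for 15 minutes, then lyse in buffer containing 6 M guanidine. This removes most background protein, including actin, while crosslinked YAP1 remains with chromatin. Rinse the pellet five times with PBS, sonicate in LDS buffer with DTT and heat at 70°C for 10 minutes. Support comes mainly from qualitative human cell blots, so include a dish without DSP.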